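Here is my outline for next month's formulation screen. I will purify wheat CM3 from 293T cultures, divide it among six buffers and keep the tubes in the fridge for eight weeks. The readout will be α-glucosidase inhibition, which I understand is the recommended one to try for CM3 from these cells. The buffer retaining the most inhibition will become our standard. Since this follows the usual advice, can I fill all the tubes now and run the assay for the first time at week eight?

Your choice of enzyme is reasonable, but it needs a check before you fill the tubes. CM3 from 293T cells does inhibit α-glucosidase, while showing no inhibition of commercial α-amylase or trypsin. That makes α-glucosidase the first alternative to try. It does not establish that your preparation inhibits your enzyme, or that the signal falls as the protein deteriorates. Six matching values at week eight could mean six good buffers or an assay blind to damage.

Please add the following while the protein is fresh.

1. Titrate it beside native wheat amylase–trypsin inhibitors against α-amylase or trypsin, with matched buffer and a mock purification as controls. I expect your CM3 to be negative, but if it inhibits dose-dependently and those controls don't, that assay remains the first choice. If the native material fails too, look at the assay, the enzyme source and the native stock.
2. If only the native material inhibits, check the fold by circular dichroism. Use 10 mM sodium phosphate, omit NaCl, and scan 190–260 nm in a 1 mm cuvette. Little helix points to misfolding, which is the probable trouble with the inactive versions made in Pichia SuperMan5. A helical spectrum supports changing targets. Why 293T-derived CM3 lacks its namesake activities is unknown, and α-glucosidase inhibition suggests correct folding without proving it.
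3. Run a CM3 dilution series against α-glucosidase, with a known inhibitor such as acarbose as the positive control. Include the mock and all six buffers, so that a buffer effect isn't credited to the protein.
4. Deliberately damage an aliquot, for example by prolonged heating, and compare it with fresh protein across the same dilutions. This is the most important addition, because your ranking depends on damage lowering the signal.

If fresh CM3 gives a dose response and the damaged aliquot is weaker, start the screen and report the outcome as retained α-glucosidase inhibition. Otherwise, hold the screen until you have an assay that passes both tests.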